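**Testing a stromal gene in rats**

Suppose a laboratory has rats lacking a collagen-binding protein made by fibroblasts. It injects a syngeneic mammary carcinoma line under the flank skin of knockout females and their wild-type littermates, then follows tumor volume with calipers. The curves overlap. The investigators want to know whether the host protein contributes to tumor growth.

Declaring the protein irrelevant would stretch a flank result to tissues never tested. In mice, a stromal gene's effect can appear only in the mammary fat pad, while strain differences can appear only subcutaneously. That evidence is narrow, so check directly in rats. Randomize animals of each genotype to flank or fat pad, matching sex, age and cell dose. Analyze log volume, test the genotype-by-site interaction, and report the knockout-to-wild-type ratio with its confidence interval at each site. Treat a null at either as specific to that site, dose and time.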